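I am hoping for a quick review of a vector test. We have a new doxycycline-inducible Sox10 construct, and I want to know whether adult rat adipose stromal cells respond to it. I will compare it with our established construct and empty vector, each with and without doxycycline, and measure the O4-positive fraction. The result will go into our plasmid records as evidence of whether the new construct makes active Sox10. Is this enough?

Yes, O4 suits that purpose. Trouble arises when someone takes it as evidence that these cells have become oligodendroglia, because Sox10 alone turns it on in cells that remain flat and incompletely converted. You are asking only whether the transgene is active, and O4 induction is a known response to Sox10 in exactly these cells.

Transduce one batch of cells with comparable doses of the three vectors, and split each population into replicate wells with and without 1 μg/ml doxycycline. Stain them together at the time you normally use for the established construct. Set the positive threshold from the empty-vector wells, include a secondary-antibody-only control, and divide the O4-positive count by total nuclei.

The established construct shows that induction and staining worked, while the uninduced wells reveal any leakiness. You have no need to wait for branching or to add myelin protein stains. If the new construct raises the O4-positive fraction on doxycycline clearly above its uninduced wells and empty vector, record it as active.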